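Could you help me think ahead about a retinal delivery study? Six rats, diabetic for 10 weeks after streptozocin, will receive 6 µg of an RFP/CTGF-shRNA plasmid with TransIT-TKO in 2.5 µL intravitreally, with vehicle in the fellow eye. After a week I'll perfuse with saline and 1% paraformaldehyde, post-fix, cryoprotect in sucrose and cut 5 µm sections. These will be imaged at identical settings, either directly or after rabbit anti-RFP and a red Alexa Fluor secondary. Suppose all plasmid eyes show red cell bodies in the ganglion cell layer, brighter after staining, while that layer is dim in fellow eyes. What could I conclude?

Fixed diabetic retina can autofluoresce, and an injection can add fluorescent debris or inflammatory cells, so it is worth asking whether the red signal is really RFP. For those sources to explain it, they would have to appear only on the plasmid side in all six rats. Yet each fellow eye shares the diabetes, needle injury, fixation and imaging settings, and its ganglion cell layer is dim. Autofluorescence also would not brighten with anti-RFP staining, while general antibody background should appear in both eyes. Signal confined to cell bodies in the layer nearest the vitreous is what you would expect from uptake by this route.

You could therefore conclude that intravitreal delivery with TransIT-TKO transfected cells in the ganglion cell layer of diabetic rats, with the reporter expressed at one week. That layer contains displaced amacrine cells as well as ganglion cells, and CTGF knockdown is a separate measurement, but the result would be good evidence that the plasmid was delivered and expressed.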